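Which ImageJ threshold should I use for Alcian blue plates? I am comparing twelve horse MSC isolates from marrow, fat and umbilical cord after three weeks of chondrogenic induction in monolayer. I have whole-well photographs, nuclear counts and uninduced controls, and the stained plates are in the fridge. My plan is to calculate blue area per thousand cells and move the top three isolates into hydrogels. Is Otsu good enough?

Alcian blue in an induced monolayer can come from stained cell bodies or from deposited matrix, and isolates with only the former can look just as blue while making little cartilage. Any colour threshold pools them. Nuclear counts will not fix that, and controls miss cellular staining that develops during induction.

Assuming you stained at pH 1, have someone mask the labels and take the plates to a microscope. Use 10× and 20× brightfield, with phase contrast to find cell borders. Blue silhouettes separated by clear gaps are intracellular. Colour that bridges the gaps is matrix. Record each field as one, the other, both or neither, and leave piles of cells undecided unless matrix extends from them.

Then calculate the share of induced fields with matrix minus the share in controls. Choose among isolates that are consistently positive, ignoring differences smaller than replicate variation.

Support for this is qualitative, and the score has not been validated. Verify your picks in 28-day gels with safranin O and collagen II staining, ideally beside one reject.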